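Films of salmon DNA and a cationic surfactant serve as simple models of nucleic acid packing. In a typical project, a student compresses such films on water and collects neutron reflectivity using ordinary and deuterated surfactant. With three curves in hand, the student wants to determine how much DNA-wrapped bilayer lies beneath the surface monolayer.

Each curve comes from a separately prepared film with its own combination of surfactant and water isotopes. Conventional co-refinement treats these films as structurally identical. Yet material below a monolayer can be sensitive to the substitution: coverage of about 40% in two contrasts may go undetected with deuterated surfactant on D2O. The size and direction of any effect in DNA films are not established, so check as follows.

1. Simulate every contrast from zero to above the expected coverage. At zero, omit the bilayer and the DNA beneath it, retaining DNA bound to the monolayer.
2. Use common chain, headgroup and bound-DNA parameters, keeping chains and headgroups in their molecular ratio.
3. Use common thicknesses for the bilayer and its DNA, but fit their volume fractions independently for each contrast, with lower bounds of zero.
4. Compare against a fully shared refinement, and retain the simpler model unless the improvement is clear.

Because deuterated bilayers are nearly invisible in D2O, zero means only that no extended structures were resolved. Replicate films and ellipsometry on each composition help distinguish isotope effects from variability or misassigned DNA.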